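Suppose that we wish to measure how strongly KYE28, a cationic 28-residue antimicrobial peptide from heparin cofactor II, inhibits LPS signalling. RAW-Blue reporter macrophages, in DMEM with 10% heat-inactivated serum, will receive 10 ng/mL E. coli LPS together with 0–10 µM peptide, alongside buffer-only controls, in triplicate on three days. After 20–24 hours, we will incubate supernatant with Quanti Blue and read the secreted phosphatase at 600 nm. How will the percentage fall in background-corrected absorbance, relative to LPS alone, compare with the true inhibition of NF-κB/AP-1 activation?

The reporter method works for soluble inhibitors that leave the cells healthy and the secreted phosphatase active. KYE28 is amphipathic and disrupts bacterial membranes, so the first question is whether it also spares macrophages. Dead cells secrete no reporter, and losing a third of them early could resemble roughly a third inhibition.

Such losses are unlikely here. Mammalian membranes contain cholesterol and have a largely zwitterionic outer surface, making them poorer targets than anionic LPS. The 10% serum also binds peptide and lowers its free concentration. Meanwhile, 10 ng/mL LPS is only a few nanomolar at most, so micromolar peptide is in large excess, and neutralisation should develop below substantially lytic concentrations. Any toxicity would probably be slight and confined to the top dose, where little signal should remain anyway. A viability reading on the remaining cells would document this.

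The method also assumes that colour tracks the amount of reporter. Carried-over peptide is diluted in the detection reagent and has no evident means of inhibiting the phosphatase. Serum phosphatase is reduced by heat inactivation, with the remainder removed by background subtraction, and 600 nm lies within the product's broad absorption band.

The percentage fall should therefore approximate the true inhibition of NF-κB/AP-1 reporter activation, integrated over 20–24 hours, with buffer-only cells as the baseline and colour read in its linear range. A real, dose-dependent fall is expected, probably approaching baseline at the higher concentrations.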